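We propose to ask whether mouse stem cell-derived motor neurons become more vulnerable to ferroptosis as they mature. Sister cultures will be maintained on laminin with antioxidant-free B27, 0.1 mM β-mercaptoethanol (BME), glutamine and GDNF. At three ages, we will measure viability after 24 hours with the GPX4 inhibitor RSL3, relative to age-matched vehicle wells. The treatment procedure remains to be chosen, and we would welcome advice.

Most reviewers would ask about spontaneous death in older cultures, but your age-matched vehicle wells account for that baseline. My concern is an ingredient held constant at thousands of times the likely effective drug dose. Anything so abundant can influence the outcome through chemistry unrelated to its purpose, and controls that all contain it won't reveal this. Mass spectrometrists meet the problem when their buffer ions weaken attractions within a disordered protein, expanding the molecule whose shape they hoped to measure.

In your recipe I would question BME. It is easily excused because it boosts cysteine supply, upstream of RSL3's target. If it protects your cultures, though, all three ages could look resistant, and you would wrongly conclude that maturation makes no difference.

BME can mask RSL3-induced ferroptosis despite antioxidant-free B27, possibly as a radical scavenger. This is not seen consistently across laboratories, so please test both conditions at each age. Exchange the medium completely, since adding an equal volume leaves half the BME concentration, and dilute the drug in the corresponding medium. Establish that vehicle-treated neurons tolerate withdrawal. Use twofold steps from about 2 µM to below 1 nM, with separate vehicle wells and blanks per medium, and verify rescue by 1 µM liproxstatin-1. Base the age comparison on the BME-free EC50s.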